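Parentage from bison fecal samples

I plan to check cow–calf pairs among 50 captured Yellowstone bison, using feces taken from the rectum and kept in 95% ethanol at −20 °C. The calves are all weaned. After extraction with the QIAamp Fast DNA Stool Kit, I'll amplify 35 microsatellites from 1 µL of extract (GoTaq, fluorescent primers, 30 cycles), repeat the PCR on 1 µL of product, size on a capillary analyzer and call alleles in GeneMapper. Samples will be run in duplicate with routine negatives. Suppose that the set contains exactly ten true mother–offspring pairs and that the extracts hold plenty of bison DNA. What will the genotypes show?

The genotypes should recover the ten true pairs, with each calf sharing an allele with its mother at all, or very nearly all, of the 35 loci. Unrelated cows will usually be excluded at several loci.

Two rounds of PCR do raise the question of stray DNA, but to replace an animal's genotype it would have to rival that animal's own template. These extracts hold plenty of bison DNA, so a trace contaminant starts far behind and gains no systematic advantage from reamplification. Rectal collection avoids mixing on the ground, and weaned calves are no longer swallowing maternal cells in milk. Substantial carryover of earlier products would be expected to show up in the negatives, or as extra alleles and disagreement between duplicates. Contamination is therefore unlikely to create or conceal a pair.

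Assign parentage from the consensus of the duplicates, using a likelihood method with a small error allowance so that an isolated mismatch from mutation or miscalling does not exclude a true mother.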